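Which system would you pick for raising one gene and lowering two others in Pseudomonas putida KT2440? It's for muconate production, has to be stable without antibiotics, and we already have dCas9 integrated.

I'd use your dCas9 with MCP-SoxS (the R93A/S101A variant), one MS2 scaffold RNA for activation and two plain sgRNAs for repression, all on the chromosome. That system works in KT2440 and makes use of what you have, assuming yours is S. pyogenes dCas9 without a repressor fusion.

Test guides on a pBBR1 plasmid, then integrate the best set with mini-Tn7 if that site is free, or at a neutral locus by sacB counterselection. Retest after integration, because single-copy expression will be lower. Use different promoters and terminators for each guide to limit recombination, and express the sgRNAs more weakly than the scaffold RNA, since all three compete for dCas9. If activation still drops when you add them, even with non-targeting spacers, try the same MS2 scaffold on all three before integrating. Plain sgRNAs can outcompete it in some E. coli setups, but that may not carry over to KT2440, so check that activation recovers and both knockdowns hold.

Activation is the fussy part. Try four or five guides about 60 to 90 bases upstream of the transcription start site, where a shift of a few bases can make or break it. Native promoters often give only a few fold or nothing, so a weak synthetic promoter with a validated target site is more dependable. For repression, try three guides per gene against the non-template strand early in the coding sequence, remembering that downstream genes in the operon will drop too.

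If the activated gene just needs to be high all the time, I'd instead replace its promoter with Ptac or a calibrated constitutive one and keep dCas9 for the knockdowns. That is also the fallback if activation disappoints. Likewise, delete any target that is dispensable and should be fully off, particularly catB if you haven't already blocked muconate consumption. CRISPRi is most useful for essential genes or those you want lowered only after growth, in which case make the guides inducible.

Before scaling up, passage three clones for about 50 generations without antibiotics and recheck titer, since mutants that inactivate dCas9 can take over. Watch for browning of the medium too, which often means catechol is accumulating and you need more CatA.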